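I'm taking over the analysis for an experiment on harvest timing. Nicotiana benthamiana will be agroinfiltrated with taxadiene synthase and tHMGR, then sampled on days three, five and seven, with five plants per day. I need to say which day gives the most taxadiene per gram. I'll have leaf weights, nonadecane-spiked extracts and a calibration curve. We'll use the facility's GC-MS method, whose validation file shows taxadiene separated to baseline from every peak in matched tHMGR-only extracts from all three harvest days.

Is there any reason not to take the areas at face value? With tHMGR in these leaves, the concern is a host compound that shares taxadiene's ions at m/z 272, 257, 122 and 107. It inflates the yield when the two elute almost together, as they do on a typical HP-5ms run, and get integrated as one.

That requires an overlap. The facility's method already separates taxadiene from everything in the matched tHMGR-only extracts, at each age I'll be sampling. However much host compound builds up over those days, it falls outside my integration window. I have no need for another control or any method development.

I'll run the samples in random order with the method unchanged and integrate taxadiene and nonadecane. The calibration curve will convert each area ratio to an amount of taxadiene, which I'll divide by leaf weight. Then I'll compare the three days by one-way analysis of variance, with plants as replicates. I'll recommend the day with the highest yield, or the earlier day if the best two are indistinguishable.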